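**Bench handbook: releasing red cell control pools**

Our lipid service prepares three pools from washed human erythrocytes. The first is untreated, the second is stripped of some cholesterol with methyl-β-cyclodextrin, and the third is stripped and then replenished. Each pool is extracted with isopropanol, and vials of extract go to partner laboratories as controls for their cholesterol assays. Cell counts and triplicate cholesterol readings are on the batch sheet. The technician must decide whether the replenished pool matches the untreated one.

We normally judge replenishment by total cholesterol, which can overlook missing rim domains when living cells are destined for deformability tests. These pools are supplied as extracts, where no membrane domains survive, so content is sufficient and imaging is unnecessary.

1. Confirm that the cells were washed before extraction, because residual loaded cyclodextrin inflates readings.
2. Divide cholesterol by the number of cells extracted, since handling loses cells.
3. Release the batch if the stripped pool reads low and the replenished pool matches the untreated one within your preset tolerance, because recipients measure only amount.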